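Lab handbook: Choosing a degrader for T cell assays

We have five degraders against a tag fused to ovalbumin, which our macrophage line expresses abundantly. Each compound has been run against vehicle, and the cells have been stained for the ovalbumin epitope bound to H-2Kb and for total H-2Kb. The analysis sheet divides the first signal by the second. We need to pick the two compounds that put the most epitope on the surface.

Peptide supply can limit surface class I, so degrading one abundant protein with a strong epitope can raise total H-2Kb itself.

1. Remove the division, because it shrinks each compound's induction by the total's fold increase and can reorder the ranking.
2. Subtract stained parental-cell fluorescence from the epitope signal to remove background, then rank treated/vehicle ratios.
3. Report H-2Kb separately, since its response varies and evidence comes from one cell line.
4. Stain H-2Db and treat parental cells too. An H-2Kb rise confined to expressing cells, with H-2Db flat, supports added peptide supply.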